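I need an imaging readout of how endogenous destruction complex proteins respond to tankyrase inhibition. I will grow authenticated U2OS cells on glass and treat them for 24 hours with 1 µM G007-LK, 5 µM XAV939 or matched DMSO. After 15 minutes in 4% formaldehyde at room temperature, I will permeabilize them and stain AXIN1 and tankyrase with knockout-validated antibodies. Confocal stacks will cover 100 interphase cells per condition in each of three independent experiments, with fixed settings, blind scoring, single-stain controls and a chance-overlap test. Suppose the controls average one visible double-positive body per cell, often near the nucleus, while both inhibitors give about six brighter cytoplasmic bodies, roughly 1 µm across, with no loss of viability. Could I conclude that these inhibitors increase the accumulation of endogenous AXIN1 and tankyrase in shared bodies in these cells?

Six bright bodies against one is a large difference, so an artifact would have to act strongly and selectively on treated cells. Bleed-through could make a bright spot look double-positive, and more spots mean more accidental overlaps, but my single-stain controls and chance-overlap test address both. Knockout validation makes antibody cross-reaction unlikely, while fixed settings and blind scoring keep my expectations out of the counts.

Could the proteins rearrange between the living cell and the finished slide? Formaldehyde takes time to crosslink, and rapidly exchanging assemblies can shrink or grow while it acts. Permeabilization can then wash out poorly fixed protein, making whatever remains stand out. However, every condition gets the same handling, and removing diffuse background would not add fluorescence to a body. Fixation would have to create several micrometer-sized structures containing both proteins only after inhibition, or erase them only in controls. I cannot strictly exclude that, but a modest shift in size or number is much more plausible, and my comparison would survive it.

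The direction also makes biochemical sense. Tankyrase attaches poly(ADP-ribose) to AXIN1 and itself, marking both for ubiquitination and destruction. Inhibition should spare two proteins that bind each other and can polymerize. Agreement between chemically distinct inhibitors argues against an off-target effect, and unchanged viability argues against clumping in dying cells. The single control body near the nucleus may be centrosomal, but its identity does not affect the increase.

Controls may also contain assemblies too faint to see, so I could not say whether the bodies are new or have grown from smaller ones. Either is accumulation. At roughly 1 µm, they are large enough for confocal stacks to place both proteins in the same structure, although that shows neither direct binding nor active β-catenin destruction.

If the pattern holds across all three experiments, I would conclude with good confidence that both inhibitors increase the accumulation of endogenous AXIN1 and tankyrase in shared bodies in these cells. I would go ahead without adding anything.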